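When an outcome requires several things, evidence for one of them can overstate the whole. A gene returned to a Leishmania parasite may be transcribed inside its sand fly host, yet give no detectable protein there. The cause is unknown, but the RNA plainly cannot certify that the gene's product is available.

Similarly, a Pseudomonas colony may digest a clear ring in milk agar while lacking a second enzyme needed to grow on milk protein. It looks self-sufficient, although it depends on its neighbours to finish the digestion.

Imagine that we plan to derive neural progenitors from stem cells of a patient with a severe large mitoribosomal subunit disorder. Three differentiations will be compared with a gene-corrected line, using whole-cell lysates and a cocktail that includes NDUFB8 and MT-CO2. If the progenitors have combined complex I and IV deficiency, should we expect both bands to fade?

Once again a single product is being asked to speak for a larger task, and it may persist when another requirement is unmet. MT-CO2 occupies the position of the transcript or the ring, while working complex IV needs many additional subunits. Any such masking would make the defect appear limited to complex I.

Analogy cannot tell us which band will persist. It is a particular finding in mitoribosomal fibroblasts that MT-CO2 sometimes stays normal despite complex IV deficiency and severe disease. In progenitors, both bands may fade, but preservation is a possibility to test.

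Reserve cells from each differentiation for enzyme assays, and blot nuclear-encoded COX4 on a separate membrane. A concealed deficiency should show as reduced activity, possibly with low COX4. Until those results are available, treat normal MT-CO2 as leaving complex IV undetermined.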